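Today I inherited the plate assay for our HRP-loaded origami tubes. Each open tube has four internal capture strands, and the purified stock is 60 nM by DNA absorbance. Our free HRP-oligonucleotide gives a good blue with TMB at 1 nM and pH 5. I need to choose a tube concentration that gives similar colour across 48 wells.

That 60 nM counts tubes, including empty ones. Even with four capture strands, such tubes can run fivefold below free conjugate with o-phenylenediamine, and lower with TMB. However, well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. With evidence this mixed and unexplained, I must check mine. I will run 0.1, 0.3, 1, 5, 10, 20 and 40 nM beside free conjugate in our TMB buffer. Dividing the tubes' blank-corrected initial rate per mole by the conjugate's gives r, and my wells need 1/r nM.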